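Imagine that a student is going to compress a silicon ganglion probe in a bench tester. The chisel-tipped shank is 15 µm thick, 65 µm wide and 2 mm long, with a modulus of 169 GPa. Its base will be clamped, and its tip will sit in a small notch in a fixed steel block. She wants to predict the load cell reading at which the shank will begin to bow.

**1. Most people would start with the pinned-tip column formula. What does it predict?**

The formula is P = π²EI/(KL)², with K = 0.7 for a clamped base and a pinned tip. The smallest second moment of area is I = wt³/12, which is about 1.83 × 10⁻²⁰ m⁴ for this width and thickness. With E = 169 GPa and L = 0.002 m, P is about 16 mN.

**2. When would that formula be a poor guide for such a probe?**

It can mislead when the question is whether a thin shank will pierce the intact sheath of an excised feline dorsal root ganglion. Such shanks often buckle despite a severalfold calculated margin. A design for that job starts from a free tip, K = 2, with about a threefold margin.

**3. Does the student need to change her prediction?**

She does not. She is predicting a bench load, and the notch in the stationary steel holds the tip in place while letting it pivot. The pinned-tip formula predicts buckling under those conditions. She should use K = 0.7 and expect bowing at about 16 mN.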